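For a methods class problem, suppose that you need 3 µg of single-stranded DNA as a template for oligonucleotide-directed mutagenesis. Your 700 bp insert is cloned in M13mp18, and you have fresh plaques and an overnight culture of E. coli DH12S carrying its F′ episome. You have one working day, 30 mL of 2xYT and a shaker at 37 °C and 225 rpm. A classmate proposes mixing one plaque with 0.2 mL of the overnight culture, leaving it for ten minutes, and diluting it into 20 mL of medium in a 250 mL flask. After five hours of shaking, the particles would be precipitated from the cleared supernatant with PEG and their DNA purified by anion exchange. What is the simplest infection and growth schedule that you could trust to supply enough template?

Start with how much phage you need. M13mp18 plus your insert is about 7,250 + 700 = 7,950 nucleotides. Each genome weighs 7,950 × 330 / (6 × 10²³), or about 4.4 × 10⁻¹⁸ g. A modest final titre of 10¹¹ particles per mL in 20 mL gives 2 × 10¹² × 4.4 × 10⁻¹⁸ g, or 8.8 µg. Recovering half leaves 4.4 µg, and good cultures reach several times that titre.

The strongest objection is that overnight cells have few F pili, so the ten-minute adsorption may be inefficient. However, infection doesn't have to finish then. The phage stay in the flask, and the hundredfold dilution (20 / 0.2) returns the cells to exponential growth, when they make pili at 37 °C. A fresh plaque also brings cells that are already secreting phage. Because M13 doesn't lyse its host, these keep producing while infection spreads. A separate log-phase starter would therefore gain you little.

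A host lacking F′ would grow turbid without making much phage, but yours carries it. Aeration is ample with 20 mL in a 250 mL flask, and 225 rpm is too gentle for pilus shearing to be a serious obstacle.

Could you recover enough DNA but of the wrong kind? Deletion variants can overtake a culture, but a 700 bp insert, a fresh plaque and a short incubation make that unlikely. Clearing the cells removes most chromosomal and double-stranded phage DNA, and there is no helper phage to contaminate the template. Growing overnight would increase the risks of deletions and host debris for yield you don't need.

Use your classmate's schedule as proposed: one plaque with 0.2 mL of overnight culture for ten minutes, then five hours of shaking in 20 mL at 37 °C. I expect comfortably more than 3 µg, with high confidence, and a morning start leaves the afternoon for precipitation and purification.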